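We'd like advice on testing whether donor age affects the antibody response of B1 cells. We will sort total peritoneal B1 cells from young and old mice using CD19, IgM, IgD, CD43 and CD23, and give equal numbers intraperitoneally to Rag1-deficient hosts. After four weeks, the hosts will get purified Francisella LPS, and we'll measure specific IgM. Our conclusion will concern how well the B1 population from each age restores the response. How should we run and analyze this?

Your sort takes B1 cells as a whole, without dividing them by CD5, and your conclusion is about that same population. An ordinary comparison of the two recipient groups is therefore right.

Trouble arises when people transfer B1a and B1b cells separately and credit the antibody to one of them. B1a recipients can finish with both types, an outcome that varies among laboratories, so those experiments need both subsets counted in every host. In yours, both types belong in the graft from the start. Any change in their balance is part of how that B1 population performs, and you need no additional check.

1. Prepare several independent donor pools for each age, and sort young and old cells in the same sessions with the same gates.
2. Assign hosts matched for age and sex at random, and inject 5 × 10^5 live cells intraperitoneally into each. Spread the groups across cages.
3. Allow four weeks for reconstitution, and take a baseline blood sample.
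4. Inject 100 ng purified Francisella LVS LPS in 200 μl PBS intraperitoneally. Give some recipients from each group PBS alone to establish the background.
5. Collect serum seven days later. Measure LPS-specific and total IgM by ELISA, using serial dilutions and a common reference serum, with both ages represented on every plate.
6. Log-transform the specific titers and average the immunized hosts that share a donor pool, since the pool is your independent replicate for age. Compare young and old pools with Welch's t test.

Back-transform the difference to give a ratio of geometric mean titers with its confidence interval, and show total IgM alongside it. If the old-donor group is clearly lower, conclude that B1 cells from old mice restore this response less well than the same number from young mice.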